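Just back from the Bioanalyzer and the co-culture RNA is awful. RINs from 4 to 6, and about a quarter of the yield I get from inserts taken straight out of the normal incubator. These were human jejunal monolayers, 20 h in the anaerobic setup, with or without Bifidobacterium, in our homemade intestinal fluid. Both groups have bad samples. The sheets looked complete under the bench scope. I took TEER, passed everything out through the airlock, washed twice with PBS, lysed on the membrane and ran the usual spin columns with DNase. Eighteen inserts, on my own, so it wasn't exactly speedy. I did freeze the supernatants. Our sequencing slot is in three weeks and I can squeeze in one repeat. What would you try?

My best bet is that the cells were already injured by 20 hours in the intestinal fluid, particularly if it contains bile or pancreatin. Dying sheets can look complete, and bad samples in both groups argue against Bifidobacterium. Next I'd suspect inadequate basal oxygen, then degradation during the slow harvest.

First, plot RIN against harvest order and TEER. Worsening with order implicates handling, while low TEER suggests earlier injury. High supernatant LDH would support injury, although freezing, acid and proteases make a low reading unreliable.

This week, run spare inserts in duplicate with fluid or ordinary medium, in both the chamber and the normal incubator, and lyse immediately. If the fluid is responsible, even if only under low oxygen, reduce the bile and omit pancreatin, which also carries RNase. Check the gentler fluid with Bifidobacterium too, since less bile may allow overgrowth. If the chamber alone is responsible, restore basal oxygenation or shorten exposure to about six hours. Without spare inserts, I'd use both gentler fluid and the shorter exposure.

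For the repeat, recruit a helper and take three inserts at a time, mixing the groups. Measure TEER on separate inserts, skip the washes, and add 350 µL of guanidinium buffer with reducing agent straight after aspirating. Freeze lysates on dry ice.

Keep your existing RNA too. If DV200 exceeds roughly 50%, ask the facility about ribosomal depletion libraries as a fallback, though these won't remove an injury signature.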